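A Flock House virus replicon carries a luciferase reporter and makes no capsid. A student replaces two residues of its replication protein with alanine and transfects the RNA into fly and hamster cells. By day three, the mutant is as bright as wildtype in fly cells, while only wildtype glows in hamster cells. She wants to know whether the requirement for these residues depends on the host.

Light is proportional to M + W, the mutant copies plus any wildtype copies arising through polymerase errors. If W multiplies faster, it can dominate within days without leaving the cell. Brightness therefore cannot establish that M replicated well.

Sequencing separates the terms. Amplify the site by RT-PCR from DNase-treated input and from early and late fly cell RNA. At each changed base, W/(M + W) is approximately the wildtype peak height over the summed heights. A rising ratio means that the residues matter in flies too. Repeat with a newly verified clone to check for contamination.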